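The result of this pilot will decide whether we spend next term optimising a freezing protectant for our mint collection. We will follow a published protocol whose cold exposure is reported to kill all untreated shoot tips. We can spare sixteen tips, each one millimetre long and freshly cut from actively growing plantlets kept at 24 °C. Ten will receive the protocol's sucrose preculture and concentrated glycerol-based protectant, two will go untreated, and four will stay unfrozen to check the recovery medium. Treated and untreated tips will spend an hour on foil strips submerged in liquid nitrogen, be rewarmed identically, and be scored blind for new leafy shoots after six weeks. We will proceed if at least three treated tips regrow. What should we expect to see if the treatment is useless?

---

A useless treatment would leave the ten treated tips behaving like unprotected tissue, so we need to know whether anything else could carry them through liquid nitrogen. The foil is the first candidate, because it conducts heat well and speeds cooling. Could it vitrify a tip unaided? With a half-thickness of about 0.5 millimetres and thermal diffusivity near 0.14 square millimetres per second, heat takes on the order of a second to escape. That gives hundreds of degrees per second, perhaps a thousand, whereas dilute cell water needs something approaching a million. Lethal ice should still form inside the cells.

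Small tips also dry quickly, and drying or cold hardening can confer freezing tolerance. Ours, however, are freshly cut from plantlets growing at 24 °C, so they are wet and unhardened. The sucrose and glycerol will draw water out, and sucrose can induce stress tolerance, but any survival gained that way is the treatment working.

The recovery medium could feed callus, and dead tissue can stay green for a while, either of which might resemble survival. Requiring new leafy shoots at six weeks, scored blind, excludes both. A medium that cannot support growth would show up in the four unfrozen tips.

Two untreated tips are too few to establish a low background on their own, since even at 30 per cent survival both would die about half the time. But our expectation rests on the physics of freezing wet tissue, which agrees with the protocol's stated kill. Even allowing a generous 5 per cent background, three or more survivors among ten would occur only about once in a hundred pilots.

If the treatment is useless, we should very likely see no regrowth in the ten treated tips or the two untreated ones, and shoots from all or most of the four unfrozen controls. Three treated tips regrowing would be convincing evidence of protection, so the pilot can run as it stands.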